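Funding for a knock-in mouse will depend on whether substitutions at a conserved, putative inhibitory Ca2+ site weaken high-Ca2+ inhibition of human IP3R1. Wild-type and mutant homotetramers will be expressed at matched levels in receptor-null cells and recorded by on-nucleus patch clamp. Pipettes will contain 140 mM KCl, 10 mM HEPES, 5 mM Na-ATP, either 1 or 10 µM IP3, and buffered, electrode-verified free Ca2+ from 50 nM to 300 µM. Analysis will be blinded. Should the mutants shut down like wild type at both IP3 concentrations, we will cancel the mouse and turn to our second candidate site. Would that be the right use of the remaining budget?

Cancellation is justified only if shutdown in these solutions reports the inhibitory mechanism being tested. Receptor-null cells exclude rescue by native subunits, while matched expression, blinding and measured free Ca2+ remove several ordinary artefacts. High IP3 can reduce sensitivity to inhibition, but two concentrations and a range reaching 300 µM Ca2+ should still reveal the descending limb.

That range, however, also changes the ATP. ATP binds Ca2+ with an apparent dissociation constant on the order of 100 µM. With 5 mM total ATP and no magnesium, nearly all of it is uncomplexed by Ca2+ at the bottom of the titration, whereas most is CaATP at the top. The electrode confirms free Ca2+ without controlling this shift.

Free ATP promotes IP3R1 opening, so its decline could lower activity in both genotypes. Roughly a millimolar or more should remain, which argues against simple depletion explaining complete closure. Yet CaATP simultaneously rises to several millimolar, and any competition or inhibition by that complex would track the very Ca2+ concentrations being tested. Strong ATP stimulation can also shift Ca2+ dependence, potentially narrowing a difference between genotypes. Matching shutdown could therefore conceal a real contribution from the site. Such masking is uncertain, but both IP3 conditions share the confound, so their agreement cannot exclude it.

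The mouse should not be cancelled on that result alone. First repeat the descending limb for both genotypes with calculated free ATP held constant at a lower level, around 0.3 mM, which also reduces CaATP substantially. If the half-inhibitory Ca2+ concentrations and residual activities still match, moving the budget to the second site is well supported.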